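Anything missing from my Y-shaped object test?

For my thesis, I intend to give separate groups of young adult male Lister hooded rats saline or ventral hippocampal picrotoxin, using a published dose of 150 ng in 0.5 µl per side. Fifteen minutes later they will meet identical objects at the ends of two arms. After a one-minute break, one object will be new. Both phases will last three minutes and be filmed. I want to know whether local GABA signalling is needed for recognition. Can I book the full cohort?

Best answer: Run a dose pilot first. Although that dose is called subconvulsive, it can give most of these rats wet dog shakes and about a tenth full seizures, with no shock or water restriction involved. It also cuts exploration of the sample objects. Signs emerge 5–30 minutes after infusion, which covers both your phases. A low score might come from seizure-related activity, from scant sampling or from a true recognition impairment, and comparing group scores cannot separate them.

1. Compare your dose with saline in your own apparatus, since laboratories do not all get the same result. Count shakes and convulsions for 30 minutes, and score sample exploration, line crossings along the arms and novelty preference. This step matters most.

2. If you find signs or poorer sampling, try a smaller dose and equalise exposure, for example by ending the sample phase at a fixed amount of exploration. Then pilot again, because even 100 ng can cause the same trouble.

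3. Interpret the repeat. A deficit in rats with no signs, normal sampling and no hyperactivity is likely to be genuine. If it disappears, you may have removed the side effects or simply disinhibited the region too little.

4. In the main cohort, report signs for every infused rat. One possible rule excludes animals that convulse or explore for less than 5 seconds in either phase. Milder cases will remain, so test whether more shaking goes with worse scores. You would need electrophysiology to rule out nonconvulsive seizures.

5. Compare groups on seconds at each object and on the discrimination index, (novel − familiar)/(novel + familiar).

6. If your thesis depends on whether this task needs the hippocampus, add dorsal muscimol at 500 ng per side, counterbalanced with saline. It weakens novelty preference in this strain even after a one-minute break.

For as long as signs or low sampling persist, describe any deficit as reduced novelty preference and name them alongside it. Hold the booking until the pilot is scored.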